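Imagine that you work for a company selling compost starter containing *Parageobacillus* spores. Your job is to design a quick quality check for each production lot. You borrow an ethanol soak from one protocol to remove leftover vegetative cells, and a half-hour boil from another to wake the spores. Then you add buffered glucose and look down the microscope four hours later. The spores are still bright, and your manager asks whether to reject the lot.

Your test could fail a perfectly good lot. Either borrowed step wakes these spores, but soak them first and boil them second, and the sugar response all but disappears. So choose. You can give them an hour in 50% ethanol at 25 °C and four water rinses. Or you can rinse with water only, heat at 100 °C for 30 minutes and chill. We know this from very few strains, so try both routes beside untreated and doubly treated samples. And before calling any lot dead, plate it on rich agar.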